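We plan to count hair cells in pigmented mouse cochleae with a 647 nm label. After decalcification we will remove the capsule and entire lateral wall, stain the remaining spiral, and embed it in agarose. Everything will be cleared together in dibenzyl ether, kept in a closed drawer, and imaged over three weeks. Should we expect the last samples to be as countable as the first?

Best answer: Most people would worry about room light bleaching the dye, but your drawer takes care of that.

The more interesting feature is the long wait before reading fluorescence. When tissue develops a glow of its own in the label's channel, the microscope reports both as staining. In intact cochleae, that happens after one to two weeks in dibenzyl ether: the stria vascularis becomes fluorescent at 647 and especially 790 nm, by an unknown mechanism, and can outshine the label. Such samples need imaging within a week, or clearing in ethyl cinnamate instead.

This artefact needs a stria, though, and the stria belongs to the lateral wall that you are discarding. It cannot contribute to your images, so expect comparable counts on that score. Clear everything together and keep your three-week schedule, incubating as usual without rocking, which can rupture the organ of Corti.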